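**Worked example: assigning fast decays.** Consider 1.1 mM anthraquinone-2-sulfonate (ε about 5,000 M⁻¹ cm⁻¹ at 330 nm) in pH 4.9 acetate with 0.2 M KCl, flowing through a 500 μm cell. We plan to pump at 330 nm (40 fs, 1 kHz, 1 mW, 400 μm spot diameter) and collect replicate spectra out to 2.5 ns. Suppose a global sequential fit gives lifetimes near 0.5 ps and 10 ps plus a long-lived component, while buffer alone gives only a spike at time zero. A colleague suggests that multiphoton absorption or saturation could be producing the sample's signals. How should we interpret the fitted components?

The excitation level can be estimated directly. Each 1 μJ pulse delivers roughly 1.3 × 10¹⁵ photons cm⁻², and the absorption cross-section is 1.9 × 10⁻¹⁷ cm². About 2.5% of molecules at the front face are therefore excited, perhaps 5% at the beam centre, which is far from saturation.

The intensity is roughly 20 GW cm⁻². Even a generous two-photon cross-section of 100 GM would excite hundreds of times fewer molecules than linear absorption, which captures nearly half the pump at an absorbance of 0.28. Sequential absorption should affect only a few percent of excited molecules. The blank also shows no lasting solvent signal, and its spike should be much shorter than 0.5 ps.

Chloride can quench this quinone's triplet, but at 0.2 M even diffusion-limited encounters take hundreds of picoseconds, too long to explain either fast component.

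The components should therefore be read as ordinary one-photon photophysics. The likeliest assignment is intersystem crossing in about 0.5 ps, vibrational and solvent relaxation within the triplet manifold in about 10 ps, and then the relaxed triplet, possibly beginning to react late in the scan. Its lifetime cannot be fixed reliably within 2.5 ns.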